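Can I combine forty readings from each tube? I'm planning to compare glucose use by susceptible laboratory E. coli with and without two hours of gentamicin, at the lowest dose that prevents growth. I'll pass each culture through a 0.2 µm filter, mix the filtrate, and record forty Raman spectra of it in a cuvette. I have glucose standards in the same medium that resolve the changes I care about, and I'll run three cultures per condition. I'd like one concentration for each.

Each of your spectra comes from an enormous number of dissolved molecules in the same mixed liquid. The forty readings are therefore repeat measurements of one composition, and averaging them is appropriate.

The trouble with gentamicin arises when each spectrum belongs to a different bacterium. After two hours, cells of susceptible laboratory E. coli shift in opposite spectral directions, and about half look unaltered near the lowest inhibitory dose. Their mean makes the cellular response look smaller than it is. Your filter removes the cells, however. Whatever each one consumed, the liquid has a single remaining glucose concentration, and that is the quantity you want.

Remove cosmic-ray spikes, correct the background as you do for the standards, and average each tube's readings. Independent random noise falls with the square root of the number of readings, so forty reduce it about sixfold. Read the concentration from your calibration and subtract it from the starting concentration. Then compare the three treated values with the three untreated values, counting each culture as one replicate.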